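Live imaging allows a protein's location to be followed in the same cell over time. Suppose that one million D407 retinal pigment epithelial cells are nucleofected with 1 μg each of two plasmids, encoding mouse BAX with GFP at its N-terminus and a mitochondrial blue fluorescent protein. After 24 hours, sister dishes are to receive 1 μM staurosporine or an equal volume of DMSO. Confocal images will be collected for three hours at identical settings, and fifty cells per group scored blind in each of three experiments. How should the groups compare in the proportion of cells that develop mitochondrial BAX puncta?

Staurosporine triggers the intrinsic apoptotic pathway, in which BAX leaves the cytosol, inserts into the outer mitochondrial membrane and assembles into clusters. The main question is whether plasmid-expressed GFP-BAX will report that faithfully.

A bulky tag could interfere with targeting, but yours is at the N-terminus, leaving the C-terminal membrane anchor free, and mouse BAX is similar enough to human BAX to work in these cells. Overexpression can sensitize cells and cause spontaneous clustering, particularly in the brightest ones. To erase the comparison, though, it would have to activate most vehicle cells during the same three hours. Cells that are still healthy with diffuse GFP-BAX after 24 hours are unlikely to do that, and both dishes share the same transfection. The construct may shift the timing relative to native BAX, but it should not change the direction of the result.

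I would expect a clearly higher proportion of staurosporine-treated cells to develop bright puncta on the blue mitochondria, with cytosolic fluorescence falling as they form. Most DMSO cells should stay diffuse, with a few spontaneous events. Score conversion among cells that start diffuse. Onset will vary between cells, and some may not respond within three hours, so the treated proportion need not approach 100%.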